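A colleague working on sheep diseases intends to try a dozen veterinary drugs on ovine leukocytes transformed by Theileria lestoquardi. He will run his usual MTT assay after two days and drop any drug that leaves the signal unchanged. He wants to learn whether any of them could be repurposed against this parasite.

The rule for dropping drugs needs changing. With T. annulata, a compound can roughly match buparvaquone's parasite reduction while the leukocytes proliferate normally for days. Whether this extends to T. lestoquardi is unknown, but MTT would miss it.

He should expose cultures to each drug at 10 µM for 48 hours, including vehicle and 50 ng/mL buparvaquone wells. After DAPI and anti-H3K18me1 staining, he should tally parasite nuclei per leukocyte in 30 fields per condition. He should set a drug aside only if that tally stays at vehicle level while buparvaquone's falls.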